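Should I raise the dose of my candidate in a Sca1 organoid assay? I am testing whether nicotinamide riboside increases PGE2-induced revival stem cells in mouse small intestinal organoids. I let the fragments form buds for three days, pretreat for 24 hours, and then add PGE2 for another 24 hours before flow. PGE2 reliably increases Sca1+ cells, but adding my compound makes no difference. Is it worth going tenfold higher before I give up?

Flat results like yours can arise either from an inactive compound or from one that arrives too late. Plating triggers roughly 72 hours of YAP activity, which drives the revival state. An enhancer that maintains this activity can lose its entire effect once it subsides. PGE2 still induces Sca1 afterward, so your control cannot separate these explanations.

Keep your dose and change the day. Plate on Day 0, pretreat on Day 1, refresh with or without a nonsaturating PGE2 dose (try 500 nM) on Day 2, and harvest on Day 3. Run your old schedule alongside, giving each schedule its own controls and 500 µM melatonin as a reference enhancer.

Using live-cell Sca1+ percentages, subtract the compound's gain over vehicle from the combination's gain over PGE2. Look for a positive difference across biological replicates, then confirm with Clu.

This timing effect is established only for high-dose melatonin, so measure active YAP and its targets on both schedules. Meanwhile, record your compound as negative with Day 3 addition and untested earlier.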